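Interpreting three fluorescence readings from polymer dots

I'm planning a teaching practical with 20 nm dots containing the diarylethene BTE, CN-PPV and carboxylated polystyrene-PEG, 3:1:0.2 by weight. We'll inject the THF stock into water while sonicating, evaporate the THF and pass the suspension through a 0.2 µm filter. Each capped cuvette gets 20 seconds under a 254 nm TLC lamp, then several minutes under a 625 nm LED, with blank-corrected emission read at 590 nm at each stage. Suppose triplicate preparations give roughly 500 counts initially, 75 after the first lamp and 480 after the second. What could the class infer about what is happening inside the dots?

A BTE molecule begins in its colourless open form, packed within a few nanometres of CN-PPV and unable to accept the polymer's excitation energy. Absorbing 254 nm light closes its ring, creating a visible absorption band that overlaps the polymer's emission. Excited CN-PPV can now pass energy to it instead of fluorescing. Red light, absorbed by closed BTE but hardly by the polymer, reopens the ring.

One concern is whether the closed state survives until measurement. It is thermally stable over a transfer lasting minutes, although room light and the fluorimeter beam can reopen some molecules. With covered transfers and brief readings, this should be minor and would only understate the quenching.

UV could also bleach the polymer, but red light would not repair that damage. Since 405 of the 425 lost counts return, permanent loss is at most about 4% of the initial signal. Closed BTE could alternatively just absorb light crossing the cuvette, but that would need an added absorbance of roughly 0.8 along the light paths, which is implausible in a dilute, faintly coloured suspension.

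The class can infer that BTE switches reversibly inside the dots, quenching fluorescence by 85% when closed and restoring it to 96% of the starting value on reopening. Energy transfer from CN-PPV to closed BTE is the likeliest mechanism, although three intensities do not prove it. Nor do they mean that 85% of the BTE switched, since one closed molecule can quench many polymer segments.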